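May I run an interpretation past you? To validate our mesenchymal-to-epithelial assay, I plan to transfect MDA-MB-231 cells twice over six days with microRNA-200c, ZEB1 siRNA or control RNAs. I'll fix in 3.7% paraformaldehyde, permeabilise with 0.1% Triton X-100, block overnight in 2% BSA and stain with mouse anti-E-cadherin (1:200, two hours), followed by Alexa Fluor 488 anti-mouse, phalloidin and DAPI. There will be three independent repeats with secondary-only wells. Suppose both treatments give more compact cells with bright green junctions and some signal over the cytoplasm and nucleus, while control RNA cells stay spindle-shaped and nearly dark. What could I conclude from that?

The signal over the nucleus is what catches my eye, since E-cadherin belongs mainly at cell contacts. Could the primary antibody be recognising something else? Secondary-only wells wouldn't reveal that, but your control RNA cells are informative. They receive the same primary and have nuclei too, yet they're nearly dark. A cross-reaction with an ordinary nuclear protein should light them up as well. To explain your result, the unrelated protein would have to be induced by both treatments and also collect at junctions, just where E-cadherin is expected. That's a stretch, and a cross-reaction confined to the nucleus would leave the junctional evidence intact.

There are simpler sources for the extra signal. Cells that have just switched on E-cadherin carry it through the endoplasmic reticulum and Golgi and recycle it in endosomes, all of which are accessible after Triton. Membrane and cytoplasm above and below the nucleus also contribute to the image, especially as cells become more compact. I wouldn't call it nuclear localisation, and your interpretation doesn't depend on it.

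The rest fits the biology well. MDA-MB-231 cells have high ZEB1 and very little E-cadherin. ZEB1 represses the E-cadherin gene, and microRNA-200c targets ZEB1 and ZEB2, so two different reagents are relieving the same repression. Six days with two transfections is a reasonable time for the protein to accumulate, and the change in shape gives you a readout that is independent of the antibody.

If the pattern holds across your three repeats at matched imaging settings, you can conclude that both treatments restore junctional E-cadherin and shift the cells towards an epithelial phenotype, and that your assay detects this transition. Score junctional intensity together with cell shape, and use both treatments as positive controls.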